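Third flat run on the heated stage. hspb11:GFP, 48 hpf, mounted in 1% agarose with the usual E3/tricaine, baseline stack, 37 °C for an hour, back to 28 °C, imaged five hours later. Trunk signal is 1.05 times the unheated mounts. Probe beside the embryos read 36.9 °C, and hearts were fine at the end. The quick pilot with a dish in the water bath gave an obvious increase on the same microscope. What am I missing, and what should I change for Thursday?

My best bet is the tricaine, assuming your pilot embryos were awake. Mild heat appears to induce this reporter by making the muscles more active, so tricaine during just the heating hour can abolish the response. Less likely are the stage warming more gradually than the bath, which can soften the shock, and then the embedding itself. Your probe makes underheating unlikely.

To confirm before Thursday, put about ten siblings per group in the water bath for an hour: free or embedded, each with and without tricaine, alongside matching unheated controls. Keep those conditions through the five-hour wait. If only the tricaine groups stay flat, you have your answer. If both embedded groups fail, the mount matters, and if all respond, suspect the stage ramp.

For Thursday, take the baseline under brief tricaine, free the embryos and rinse until they swim. Transfer them into prewarmed E3 without tricaine in the 37 °C bath for an hour, checking that they move more as they warm. Let them recover at 28 °C in numbered wells, and anaesthetise again only to remount five hours later. Counting from the cloaca will get you back to the same somites.

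Include a dish treated exactly like the pilot, which checks the clutch and gives you an endpoint comparison to fall back on. Also subtract background and check for saturation, since either oversight can flatten a ratio.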